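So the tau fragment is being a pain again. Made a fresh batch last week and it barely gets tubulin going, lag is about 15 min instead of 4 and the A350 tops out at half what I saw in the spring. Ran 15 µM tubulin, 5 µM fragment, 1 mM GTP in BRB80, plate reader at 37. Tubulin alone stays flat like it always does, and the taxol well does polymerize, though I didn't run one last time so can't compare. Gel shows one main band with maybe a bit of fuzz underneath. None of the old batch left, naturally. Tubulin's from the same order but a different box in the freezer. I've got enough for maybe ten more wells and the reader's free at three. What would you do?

I'd use the three o'clock slot to separate the tau from the tubulin. My bet is less intact tau than you think, through clipping or an overestimated concentration, but the different tubulin box is a close second. Taxol can drive even tired tubulin, so that well doesn't clear it.

Before three, recheck the tau concentration by BCA, as A280 is unreliable with so few aromatics. Check its buffer too, because carried-over salt strongly weakens assembly, and desalt into BRB80 if needed. Thaw the tubulin quickly, spin it cold for ten minutes, ideally at about 100,000 g, and remeasure it. Use fresh GTP, prewarm the plate, and add 1 mM DTT if the fragment has cysteines.

Then I'd run these, keeping the buffer contribution equal:

1. Use two wells for the current tubulin at 15 µM with 5 µM tau. If these recover, the cleanup fixed it.
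2. Use two for 10 µM tau. A return to spring behavior suggests too little active fragment, though extra tau can partly compensate for weak tubulin.
3. Use two for 5 µM tau with tubulin from the spring box, or a trusted aliquot from a neighbor. Recovery here points to your current box, and this is the most telling comparison.
4. Use one for tubulin alone, and save the remaining three for confirming the fix.

Keep the well volume the same as in spring, since it sets the path length and therefore the plateau. If you can't get other tubulin, pellet the finished taxol reaction warm and compare supernatant and pellet on a gel. Most should pellet, and a lot left behind suggests dead tubulin.

If it points to tau, get an intact mass and clean it up by cation exchange, or reprep with protease inhibitors. If nothing rescues it, I'd start with new tubulin. Either way, freeze a few reference aliquots of the next good batch.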